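**Counting G-quadruplex R-loops that partly resist RNase H**

When measuring R-loops on native gels, it is natural to count only the signal that RNase H removes. But R-loops whose displaced strand folds into a G-quadruplex (G4) can partly survive mild digestion.

T7 transcription of short, linear, dye-labelled duplexes with a non-template G4 motif gives two main shifted bands. The faster R-loop contains an intramolecular DNA G4, and the slower a DNA:RNA hybrid G4. Digestion with 2.5 U RNase H per 20 µL for 5 minutes at 25 °C removes the slower band completely but the faster only partly. The shorter the G4's thymine loops, the more survives, so counting only digestible signal can underestimate R-loops in a sequence-dependent way.

Greater G4 stability may explain the trend, but this isn't established, as shorter loops also make the hybrid shorter and more G-rich. Don't assume that the surviving band holds an intact hybrid.

Nucleotide analogues and a G4-only marker work for identifying the bands. Replacing GTP with 1 mM ITP plus 4 mM GMP prevents both bands, while 1 mM 7-deaza-GTP plus 4 mM GMP suppresses only the slower. Make the marker by cooling untranscribed DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. It runs well below both R-loops. Don't count signal that persists with ITP or runs with the marker.

Just before loading, quench with about 0.08% SDS plus 10 mM EDTA. EDTA alone leaves some of the faster species in extra upper bands.

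Counting from the undigested lane works. Excite the DNA's Cy5 label directly and calculate:

R-loop % = 100 × (faster band + slower band) / total lane DNA signal.

Resistance depends on conditions. At 37 °C, the same enzyme concentration can completely clear short-loop c-MYC R-loops, leaving DNA G4s, in 15 minutes on short duplexes or 30 minutes with RNase A on plasmids. The slower band may not always vanish, as some hybrid G4s formed in 30% DMSO survive RNases A and H. Resistance is neither established nor excluded in cells or with other polymerases.

Results differ between labs: G4 R-loops can need about threefold more human RNase H1 than ordinary R-loops, yet the *E. coli* enzyme can cut a G4-motif construct of unverified folding slightly faster. Check your template and enzyme by digesting separate aliquots for 5 minutes at 25 °C and 15 to 30 minutes at 37 °C, beside no-enzyme samples and the marker. If your digest clears both identified R-loop bands, counting digestible signal is fine; otherwise, count them from the undigested lane.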